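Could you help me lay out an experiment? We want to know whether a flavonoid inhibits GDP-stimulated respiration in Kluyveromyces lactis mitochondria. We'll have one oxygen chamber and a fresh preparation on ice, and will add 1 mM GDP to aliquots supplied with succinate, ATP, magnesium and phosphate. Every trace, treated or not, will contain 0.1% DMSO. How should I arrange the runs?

Most people would ask about the solvent, but yours is matched throughout. I'd look instead at drawing successive samples from something newly prepared. If such material responds differently just once, at the outset, whichever group gets that turn inherits the difference. Shuffling the order spreads gradual drift fairly, but there is only one first turn to give out.

In baker's yeast mitochondria, 1 mM GDP can raise respiration about 2.3-fold in the first trace and only about 1.25-fold for hours afterwards. If yours do likewise, opening with a control would make an inactive flavonoid look inhibitory. The evidence comes from one strain, so for your species this is a suspicion to check.

Begin with an untreated GDP trace, and decide now to report it separately. After 15–30 minutes, repeat vehicle traces until two in a row agree within your usual repeatability, taking each response as the rate after GDP minus its own baseline. Comparing these with the opener will show whether your species has the drop. Only then interleave flavonoid and vehicle in balanced order, logging time since isolation, and close with one more vehicle trace to confirm that the level held.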